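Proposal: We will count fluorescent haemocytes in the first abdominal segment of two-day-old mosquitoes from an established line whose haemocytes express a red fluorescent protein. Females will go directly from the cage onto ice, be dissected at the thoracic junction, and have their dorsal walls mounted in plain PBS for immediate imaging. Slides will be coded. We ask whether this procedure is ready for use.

Review: Counting fluorescent cells alongside freshly torn tissue resembles a known trap, in which the damaged tissue acquires the label and outshines its neighbours. That requires a dye for it to acquire. In mosquitoes injected with CM-DiI, disrupted flight muscle incorporates the dye and hides thoracic and first-segment haemocytes, so those animals should be counted intact, through the dorsal cuticle.

These females, however, pass from cage to slide without meeting any stain. The haemocytes make their own marker, and cutting a muscle fibre will not cause it to produce that protein. With no CM-DiI to take up, this reason for avoiding dissection does not apply. I recommend proceeding as proposed: dissect, mount the dorsal wall, and count the red cells within consistent first-segment boundaries.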